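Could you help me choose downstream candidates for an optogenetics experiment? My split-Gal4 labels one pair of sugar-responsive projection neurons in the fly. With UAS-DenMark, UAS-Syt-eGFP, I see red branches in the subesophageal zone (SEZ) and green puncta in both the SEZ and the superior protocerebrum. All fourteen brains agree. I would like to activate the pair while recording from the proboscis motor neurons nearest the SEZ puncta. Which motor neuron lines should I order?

Hold the order until you know that those puncta belong to your pair. That reporter can produce aberrant green staining in the SEZ with unrelated drivers, so you could be choosing partners by their distance from background. A clean split-Gal4 does not prevent this, and all fourteen brains share the reporter.

First, cross that exact stock to flies lacking Gal4. Process the offspring together with fresh experimental brains and keep the microscope settings fixed. The artifact has only been described qualitatively by one laboratory, and this cross will tell you whether your stock has it.

Next, trace the pair separately with a membrane marker. Working through single optical sections, keep only puncta that follow its branches and clearly exceed what the control brains show at the same spot. If the distinction is unclear, try tagged Bruchpilot-short, again with a driverless control.

Then order lines for motor neurons whose dendrites approach the surviving puncta. If none survive, local output remains unproven, and the protocerebral terminals, checked against the same controls, are the better place to seek partners.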